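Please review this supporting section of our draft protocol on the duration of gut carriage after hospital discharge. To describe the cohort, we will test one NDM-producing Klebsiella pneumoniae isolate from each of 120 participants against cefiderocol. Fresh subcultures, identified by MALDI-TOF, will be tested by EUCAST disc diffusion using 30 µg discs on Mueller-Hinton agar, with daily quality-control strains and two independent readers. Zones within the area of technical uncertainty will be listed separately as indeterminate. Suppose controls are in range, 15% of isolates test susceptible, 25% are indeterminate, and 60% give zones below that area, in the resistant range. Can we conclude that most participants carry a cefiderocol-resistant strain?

Sixty per cent is 72 of 120 isolates, with a 95% interval of roughly 51 to 69%. To turn that into a resistant majority, I need nearly all those small zones to represent MICs above the breakpoint of 2 mg/L. Just twelve false calls would bring the count down to half, although resistant isolates among the indeterminates could offset some.

Fresh subcultures, MALDI-TOF and two readers make misidentification and careless reading unlikely. Cefiderocol needs iron-depleted broth for MIC testing, but ordinary Mueller-Hinton agar is correct for the disc method, so I have no objection there. Testing one isolate per person could miss resistant strains, which would only understate carriage.

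What I am less sure of is that a zone below the area of technical uncertainty is reliable in this particular population. NDM hydrolyses cefiderocol to some extent, so producers tend to cluster near the breakpoint. Uptake depends on iron transport, and zones vary with the agar and disc manufacturer. A systematic loss of a few millimetres could therefore carry many isolates with MICs of 1 or 2 mg/L right through the uncertain area and into the resistant range. I also recall disc testing overcalling resistance in NDM producers, though I can't put a dependable rate on it.

Would the controls catch this? A highly susceptible control strain can stay within its several-millimetre range while borderline isolates change category, and both readers would agree on the same misleading zone. Having a quarter of the isolates indeterminate suggests just such a crowded boundary. If many participants share a hospital clone, the errors would also repeat together.

So I would not conclude that most participants carry a resistant strain, because the risk of overcalling is large enough to erase the majority. As this section only describes the cohort, I would report that 60% of isolates gave zones in the resistant range, unconfirmed by MIC. If the stronger claim is wanted, the resistant and indeterminate isolates need reference microdilution in iron-depleted broth.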